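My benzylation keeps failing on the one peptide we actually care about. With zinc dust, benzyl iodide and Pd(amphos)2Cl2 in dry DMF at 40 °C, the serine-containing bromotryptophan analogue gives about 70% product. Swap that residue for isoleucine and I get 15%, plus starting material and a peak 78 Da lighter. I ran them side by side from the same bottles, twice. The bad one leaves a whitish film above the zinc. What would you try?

My best bet is that the isoleucine peptide is aggregating and coming out of solution, so I'd try 3:2 DMF/DMSO first. Isoleucine strongly favours beta-sheet assembly, and the film is probably your peptide. The peak 78 Da below starting material is debromination, which competes when coupling is slow. Your serine control largely clears the reagents.

To check, rinse a little film with DMF, dissolve it in HFIP or DMSO, dilute and run LC-MS. Plenty of peptide points to solubility, and you may find missing product there too. If there's none, it's probably zinc salts.

In order of likelihood:

- For aggregation, dissolve the peptide in the anhydrous mixture and degas with argon. DMSO dissolves hydrophobic peptides and the coupling tolerates it, but keep it the minority solvent, as neat DMSO tends to give less product. The best ratio may vary with sequence, so try 3:1 too. If neither helps, use dry NMP or DMF containing about 0.4 M LiCl, at half your usual concentration. Dry the salt under vacuum at about 150 °C, since wet LiCl will worsen debromination. Warm and sonicate until clear before adding the other reagents. If it stays hazy, try 20 to 30% DMPU.
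- The benzyl iodide may be used up before the slower peptide reacts, leaving zinc to reduce the bromide. Lots of bibenzyl and an early stall would fit. Add the iodide in portions over an hour or two, or use 4 to 5 equivalents of preformed, titrated benzylzinc bromide, filtered free of metal.
- This peptide batch may carry more water or TFA, which destroys the organozinc. Run both peptides in one vial: if the serine one now fails too, suspect a contaminant, although co-aggregation can do the same. Fluorine NMR will reveal TFA. Remove any acid, then dry overnight under high vacuum.

I'd start with three 1 to 2 mg reactions: your current conditions, 3:2 DMF/DMSO and 3:1 DMF/DMSO. Stay at 40 °C for 24 to 48 hours, as more heat may just increase reduction, and dissolve everything organic before comparing yields.

If none of these fixes works, benzylate protected bromotryptophan and build the peptide from that. It costs a resynthesis, but it's the most dependable route.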